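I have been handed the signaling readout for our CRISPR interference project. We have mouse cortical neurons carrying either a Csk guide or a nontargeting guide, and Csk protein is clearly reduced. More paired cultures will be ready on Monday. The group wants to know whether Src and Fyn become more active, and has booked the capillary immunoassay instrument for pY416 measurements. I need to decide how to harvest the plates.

My default would be to load whole lysate and divide pY416 by total kinase, but that could miss a real response. Csk is recruited to the plasma membrane, while some Fyn sits near the nucleus with little Csk around it. That unaffected pool probably swamps the change. A capillary instrument cannot unmix the pools, and neither can immunoprecipitating Fyn. I need to mark the surface while the cells are intact.

1. I will rock each pair in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, then quench twice with 50 mM glycine in PBS.
2. I will scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100, with EDTA-free protease and phosphatase inhibitors. SDS must stay out, because the kinases carry no biotin and are recovered only through their surface partners.
3. After an hour on ice, I will sonicate, spin at 5,000 × g for five minutes at 4°C, and save some supernatant as input.
4. The rest gets an hour with streptavidin-Sepharose at 4°C, then thorough washes in 50 mM Tris, 150 mM NaCl and 2 M urea.
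5. I will boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT, dilute to instrument-compatible, unsaturated loads, and measure both in one run at fixed proportions.
6. I will calculate R = pull-down pY416 / input pY416, divide each Csk-guide R by its paired control R, and compare those values with one by a one-sample t test.

I should plot both signals too, since a rising pull-down with steady input supports local activation. I want a no-biotin sample, a cytosolic marker and a streptavidin blot to check capture, plus total Src and Fyn to check recruitment. N-cadherin is a poor normalizer because its surface level may rise.

The supporting evidence is limited to one shRNA in mouse cortical neurons, so I will pilot our setup before choosing replicate numbers.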